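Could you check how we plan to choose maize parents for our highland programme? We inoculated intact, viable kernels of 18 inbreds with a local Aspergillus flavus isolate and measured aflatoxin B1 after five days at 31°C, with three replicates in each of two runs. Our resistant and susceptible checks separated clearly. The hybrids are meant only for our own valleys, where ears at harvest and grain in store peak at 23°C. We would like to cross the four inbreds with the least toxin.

A hasty review would wrongly delay your crosses for a second, hotter assay. That assay matters where grain gets hot, because kernels that resist at 31°C can become as contaminated as susceptible ones at 35°C, where the fungus still makes abundant toxin. Your grain peaks at 23°C, so it never meets that heat, and your checks show that the assay distinguishes entries.

Go ahead with the data you have. Compare inbreds on log-transformed toxin values, allowing for run, and cross the best four. Confirm preharvest resistance in the field as usual.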